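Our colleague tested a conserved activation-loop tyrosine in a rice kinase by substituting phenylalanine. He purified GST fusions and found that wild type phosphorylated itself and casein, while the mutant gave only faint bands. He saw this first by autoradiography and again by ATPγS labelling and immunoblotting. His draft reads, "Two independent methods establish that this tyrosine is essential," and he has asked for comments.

Confirming with a second detection method is customary, but here both methods examined the same construct. A mutant that fails on GST can work on MBP, with wild type giving no warning in either case.

The most useful revision is therefore a second tag. He should prepare GST and MBP versions of wild type, mutant and a kinase-dead control together, and free part of each from its tag. He should then measure autophosphorylation and casein phosphorylation at matched molarity while both are linear. In each format, he should subtract the kinase-dead rate from the other two rates and divide mutant by wild type.

"Required in vitro" is justified only if that ratio is always near zero. If it shifts between formats more than between independent purifications, he should describe a construct-dependent effect and investigate aggregation, stability and loop phosphorylation. Such reversals are thinly documented, and his conclusion may well survive. Until he checks, the draft should say, "The mutant had little activity as a GST fusion, and a requirement remains provisional."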